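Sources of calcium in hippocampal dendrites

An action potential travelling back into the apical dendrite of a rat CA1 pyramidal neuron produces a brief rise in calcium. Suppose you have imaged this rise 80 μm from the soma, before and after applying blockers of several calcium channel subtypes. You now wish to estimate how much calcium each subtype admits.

The fraction 1 − drug/control approximates a subtype's share only if block is selective and the local spike is unchanged. In proximal apical dendrites of mouse layer-5 neurons, ML218 plus NNC 55-0396 shrinks the spike, probably exaggerating T-type influx, while N-type block reduces BK potassium channel activation, widening the spike and raising calcium. Findings vary between laboratories, so check your preparation by imaging voltage at the calcium site under each blocker. If calcium rises or the spike widens early, block BK first with 1 μM iberiotoxin and calculate 1 − (both drugs)/(iberiotoxin alone). If the spike shrinks, report the share as unresolved.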